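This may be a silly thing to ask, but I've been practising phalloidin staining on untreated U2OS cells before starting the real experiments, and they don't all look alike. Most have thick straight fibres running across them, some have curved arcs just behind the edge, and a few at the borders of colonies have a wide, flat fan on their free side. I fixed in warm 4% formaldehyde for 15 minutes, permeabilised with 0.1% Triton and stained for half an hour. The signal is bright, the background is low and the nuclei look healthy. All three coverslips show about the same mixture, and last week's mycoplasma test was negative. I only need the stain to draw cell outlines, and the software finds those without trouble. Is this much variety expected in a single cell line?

Yes, that much variety is normal for U2OS, and your staining sounds ready for the real experiments. The line is widely used to study actin partly because it shows these different structures so clearly.

- The thick straight fibres are stress fibres, contractile bundles that are prominent in well-attached cells.
- The curves behind the edge are transverse arcs, which form near the front of the cell and move inwards.
- The wide, flat fans are lamellipodia, with the flat lamella behind them. They appear at colony borders because those cells have free space to spread into.

Each cell changes shape as it moves, touches its neighbours and goes through the cell cycle, so fixation catches a mixture even in a single line. Seeing the same mixture on all three coverslips suggests that your preparation is consistent.

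I'd keep the protocol exactly as it is. Use the same seeding density and time between plating and fixation across conditions, since crowding changes cell area and shape, and choose fields in the nuclear channel so that you don't favour the prettiest cells. Save a few of these images as a reference for healthy, untreated cells, and go ahead.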